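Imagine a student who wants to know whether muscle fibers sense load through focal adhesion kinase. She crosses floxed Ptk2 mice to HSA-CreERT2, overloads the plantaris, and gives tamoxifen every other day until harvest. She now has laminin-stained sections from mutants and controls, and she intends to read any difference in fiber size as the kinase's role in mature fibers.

But which cells lost the gene? Once satellite cells wake, their differentiating descendants switch on skeletal actin and apparently become targets too, probably before joining a fiber. Smaller fibers might therefore reflect faulty progenitors.

She should complete five daily doses two weeks before operating, then stop. Fusion will import intact alleles, and she should measure the resulting expression by in situ hybridization, remembering that strong re-expression can hide a phenotype. This concern rests on thin evidence, and not every lab sees it. In your own mice, sort differentiating progenitors at days 3–7 and look for recombination.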